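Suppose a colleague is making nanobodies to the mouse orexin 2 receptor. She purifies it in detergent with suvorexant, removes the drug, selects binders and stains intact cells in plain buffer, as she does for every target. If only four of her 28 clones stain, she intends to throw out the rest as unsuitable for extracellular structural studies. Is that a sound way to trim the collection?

Restain the negatives before discarding any, using no ligand, suvorexant itself, two other antagonists and orexin. Use 250 nM nanobody, keep ligand in the washes, and match every condition with receptor-negative cells.

With the human angiotensin II type 1 receptor, clones selected on nominally empty protein can need a particular antagonist to bind the extracellular face, sometimes one absent from purification and selection. Whether orexin receptor clones do this is uncertain, but her buffer stain cannot exclude it. She should keep every clone with specific signal in any condition and leave the remainder unassigned.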